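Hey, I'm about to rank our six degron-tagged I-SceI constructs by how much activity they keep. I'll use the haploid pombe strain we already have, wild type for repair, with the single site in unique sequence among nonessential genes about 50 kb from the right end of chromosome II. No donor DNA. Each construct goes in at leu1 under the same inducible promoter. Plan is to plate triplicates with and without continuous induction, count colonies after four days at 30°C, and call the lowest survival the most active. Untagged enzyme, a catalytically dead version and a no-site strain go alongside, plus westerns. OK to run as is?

Ranking by survival assumes that more cutting produces proportionally fewer colonies. The shared integration site and promoter limit expression differences, the dead enzyme and no-site strain cover nonspecific toxicity, and westerns report abundance. None of these establishes that a break at this position kills.

For a break deep inside a chromosome arm in a haploid, repeated cutting without a donor is usually lethal, because both sisters are cut and loss of the arm removes essential genes. Here, the distal fragment is only about 50 kb, in a region where the neighboring genes are dispensable and the remainder is largely subtelomeric. Losing it need not be fatal. Resection also has some room to proceed inward before reaching anything essential.

A cell could therefore arrest, lose the tip and eventually stabilize the end through telomere addition or recombination with another chromosome end. Unique sequence at the site makes immediate homologous repair less likely, but does not exclude these routes, and the strain is fully repair proficient. Any such event removes the site, making descendants immune to continued induction. Four days may be enough for a delayed cell to form a colony that counts the same as one never cut.

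Survival could consequently remain substantial even with very active enzyme, with its lower limit set by healing frequency. How often that happens at this exact site is uncertain, but there is a real risk of the six constructs bunching together. The untagged control would expose weak killing without recovering their order.

The colony assay should not be run as the sole ranking. Rank instead by loss of intact site, using qPCR across it in a short liquid induction time course with the planned controls. Normalize to a distant locus on another chromosome, since nearby DNA may be resected, and compare early points before cutting saturates or survivors grow out.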